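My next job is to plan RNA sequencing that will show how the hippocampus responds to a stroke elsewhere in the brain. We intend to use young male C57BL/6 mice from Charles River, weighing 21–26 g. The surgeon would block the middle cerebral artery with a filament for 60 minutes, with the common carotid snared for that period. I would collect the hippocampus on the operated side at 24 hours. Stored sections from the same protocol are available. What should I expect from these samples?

I should expect that some of these hippocampi may be infarcted themselves. The carotid feeds the posterior cerebral artery territory past a short filament, and the snare interrupts that supply. Affected mice have about double the lesion volume. I could end up describing dying tissue as a remote response. Susceptible animals may lack a connection to the basilar artery, but filament depth or clot could be responsible instead, so I cannot count on picking them out beforehand.

Because experience differs among labs, I will first have a blinded colleague score stored sections from about 20 mice for hippocampal and thalamic infarcts. I will account for early deaths and exclusions too. If we find none, we keep our surgery and go on checking, as a low rate would still be possible.

If we find them, I will randomize a pilot between our operation and the following one. It takes training, and about 10–15 minutes more than insertion through the common carotid.

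1. We expose the pterygopalatine artery, for example by retracting the hyoid rostrally and dividing the occipital artery.
2. We tie it temporarily, because collateral flow weakens ischemia when both it and the carotid are open.
3. We pass a filament with a 0.23 mm tip and a 1.5 mm coating through the external carotid. A 4 mm coating can cause posterior infarcts anyway, probably by covering that artery's origin.
4. We keep the common carotid open for the whole occlusion and confirm a cortical flow fall above 80% by laser Doppler.
5. We remove the filament and release the tie after 60 minutes.

If posterior infarcts persist, I will look into filament depth, carotid patency and the basilar connection. If they become rarer with the flow criterion still met, I will use the new operation and screen each mouse by MRI before taking tissue for sequencing.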